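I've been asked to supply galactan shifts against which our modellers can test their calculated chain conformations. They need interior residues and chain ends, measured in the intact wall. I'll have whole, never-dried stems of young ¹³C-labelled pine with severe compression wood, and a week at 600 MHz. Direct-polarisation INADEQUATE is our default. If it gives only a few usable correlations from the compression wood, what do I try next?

My instinct would be more scans, but why is this our default? It works on chains that move enough to give sharp lines. Put the same chains somewhere that traps them in assorted conformations, and they respond poorly to mobility selection while their peaks spread into everything nearby. Longer averaging can't undo overlap.

That is the known state of galactan in this wood, however carefully I keep it from drying, and cellulose is what it overlaps. Switching INADEQUATE to cross polarisation would excite rigid material, but the lines would be just as broad. I'd still be handing over scraps, and the modellers might accept a conformation on the strength of two carbons.

I need a method that requires only one recognisable carbon per residue, and C4 will serve. So my next experiment is cross-polarisation proton-driven spin diffusion, with 1 ms ramped contact, a 2 s recycle delay and 30 ms mixing to keep transfer mostly inside the residue. I'll cut opposite wood from the same stems as a low-galactan background and treat it identically.

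For interior residues I'll subtract its 78.5 ppm slice from the compression-wood slice, and for chain ends I'll do likewise at 69.5 ppm. I'll first match cellulose at 89 ppm, then move the scaling both ways, and send only the shifts that don't wander.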